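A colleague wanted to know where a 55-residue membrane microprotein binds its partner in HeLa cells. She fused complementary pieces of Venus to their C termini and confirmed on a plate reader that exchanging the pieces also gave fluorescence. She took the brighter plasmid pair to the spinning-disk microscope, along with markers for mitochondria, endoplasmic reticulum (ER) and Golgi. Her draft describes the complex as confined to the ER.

Taking the brightest pair forward is common practice, but brightness does not establish that targeting survived tagging. Both Venus fragments outweigh this microprotein, and either could block delivery to one organelle while leaving strong fluorescence in another. Choosing by fragment size would be no guarantee either.

She should image both reciprocal pairs with each of the three markers and score them separately. She should also tag the microprotein's N terminus and transfect a series of lower DNA doses. Any disagreement belongs in the paper, and "confined" should await confirmation with untagged protein.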